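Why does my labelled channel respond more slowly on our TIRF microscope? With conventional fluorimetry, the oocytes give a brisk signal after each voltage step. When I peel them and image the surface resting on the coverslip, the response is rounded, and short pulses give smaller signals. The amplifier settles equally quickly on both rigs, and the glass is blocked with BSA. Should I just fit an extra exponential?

That exponential would probably describe your chamber. Current reaches the bottom membrane by flowing sideways between cell and glass, and with so little saline there, the patch charges slowly. Your amplifier does not report that local voltage. BSA makes glass less sticky, but a protein film a few nanometres deep leaves the path highly resistive.

Give the cell a hydrated, ion-conducting spacer that keeps it within TIRF range. Very large polyethylenimine (PEI) does the job, surprising as that is for a positively charged polymer. Soak a freshly cleaned coverslip for half an hour in saline containing around 8.6 mg/mL of 750 kDa PEI. Wash away the excess thoroughly, keep the surface under saline and add your peeled oocyte.

Before refitting, stain some cells with di-8-ANEPPS and watch their undersides during steps, with and without PEI. The dye should settle severalfold faster than the channel moves. If it doesn't, alter the coating or decrease the contact area. Don't assume submillisecond control, which hasn't been established, and use cut-open fluorimetry to verify anything fast.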